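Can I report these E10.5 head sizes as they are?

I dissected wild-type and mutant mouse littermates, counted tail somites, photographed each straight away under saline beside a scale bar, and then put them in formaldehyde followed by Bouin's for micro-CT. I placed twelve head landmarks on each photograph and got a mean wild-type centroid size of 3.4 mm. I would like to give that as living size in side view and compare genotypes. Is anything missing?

Yes, you can report them as they are. The thing to ask with this workflow is when the measured image was made. Had your landmarks come from the scans, Bouin's could have taken a little over a quarter off every length, and dividing by 0.735 would be a provisional way back to fresh size.

Your landmarks come from photographs taken before the embryos touched fixative. Nothing done afterwards can alter those images, and that division would inflate your answer by about 36%.

Convert pixels with the scale bar, confirm that the heads lie in a consistent pose, and repeat some landmarking to gauge error. Report 3.4 mm with its spread as the two-dimensional centroid size of freshly dissected heads, the usual stand-in for living size. Compare genotypes with somite count as a covariate and litter accounted for.

If you later measure the scans, bear in mind that reported shrinkage differs among laboratories. You can check yours by rephotographing the processed embryos in the same pose.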